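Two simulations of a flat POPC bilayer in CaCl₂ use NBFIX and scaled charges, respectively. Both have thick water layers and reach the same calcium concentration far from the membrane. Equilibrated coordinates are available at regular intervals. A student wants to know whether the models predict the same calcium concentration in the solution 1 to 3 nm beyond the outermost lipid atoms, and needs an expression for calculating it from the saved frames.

Depth becomes an ambiguous measure when the question concerns binding among headgroups. There, hydrated and lipid-coordinated ions share the same positions along the normal, and separating them requires counting oxygen contacts. Here the region starts 1 nm beyond the lipids, far outside the roughly 0.325 nm contact distance. No ion in it is lipid-coordinated, so an ordinary density profile answers the question.

Each frame supplies one height z per ion, measured from the bilayer centre. Divide the box into slices of thickness Δz. With box area A, a slice has volume AΔz, and if it holds n(z) ions its instantaneous density is n(z)/(AΔz). Averaging over frames gives

ρ(z) = ⟨n(z)/(AΔz)⟩.

One ion per cubic nanometre corresponds to 1.66 M, so with lengths in nanometres the molar concentration is c(z) = 1.66ρ(z).

Average the two equivalent sides, estimate uncertainty from long time blocks, and overlay the curves across the requested interval. The bulk concentrations already match. If the curves agree within uncertainty, the models predict the same calcium concentration in that region at the precision sampled.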